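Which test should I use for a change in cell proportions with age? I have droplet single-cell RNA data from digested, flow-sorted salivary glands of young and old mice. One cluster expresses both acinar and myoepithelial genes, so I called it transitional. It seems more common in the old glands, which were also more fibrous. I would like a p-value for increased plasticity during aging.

Best answer: First establish that you are counting single cells. Myoepithelial cells grip acini, and undigested epithelial neighbors can drive doublet estimates toward 30% despite sorting, whatever your loading chart promises. Your age effect could reflect poorer digestion.

Within each mouse, make an artificial pair by averaging the two types' mean normalized expression. Exclude your cluster if it fits that profile best (correlation of 0.99 or more), surpasses both types in UMIs and genes, has no markers of its own, and attracts DoubletFinder calls. Otherwise, verify co-expression in sections, then compare per-mouse proportions.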